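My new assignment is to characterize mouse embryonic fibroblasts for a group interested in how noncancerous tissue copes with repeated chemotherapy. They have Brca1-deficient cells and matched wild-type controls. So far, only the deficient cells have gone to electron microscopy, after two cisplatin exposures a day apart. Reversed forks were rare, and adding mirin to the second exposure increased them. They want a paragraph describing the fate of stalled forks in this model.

A micrograph records only the reversed forks that both formed and lasted, so one that was destroyed and one that never arose are equally absent from my count. Mirin can't separate them cleanly. Besides sparing regressed arms, it suppresses detectable gaps behind forks, and it may push forks from repriming into reversal. After an earlier exposure, there could be plenty of PRIMPOL repriming for it to act on.

First, I'll find out whether nascent DNA is being lost at all. On the same dosing schedules, I'll give IdU for 20 minutes, follow with CldU and cisplatin for 60, and measure the IdU portion of fibers carrying both labels. Deficient cells exposed once are my positive control. I expect around 30% shortening, preventable by mirin. If that control fails, intact tracts elsewhere tell me little.

Second, I need to see reversal where it is protected without a drug. That means four microscopy samples, wild-type and deficient, each exposed once or twice, all free of mirin. Any wild-type decline will probably be modest, so I'll book repeats. These first two jobs matter most.

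Third, I'll record single-stranded gaps within daughter arms in every sample, leaving out those at the junction. I'll include the old mirin images and use S1 nuclease shortening of fibers as confirmation.

Fourth, I'll deplete PRIMPOL in twice-exposed deficient cells, where degradation should return if repriming is responsible. Overexpressing it in wild-type cells should yield more gaps and less reversal.

I'll write "degraded" if tracts are short and mirin rescues both readouts. I'll write "formation suppressed" if tracts hold, gaps rise and wild-type reversal falls, noting that fibers overlook short resection. This reasoning comes from few cell lines, and mirin might only limit gap enlargement, so I'll rely on our own mouse controls and describe redirection as a hypothesis.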